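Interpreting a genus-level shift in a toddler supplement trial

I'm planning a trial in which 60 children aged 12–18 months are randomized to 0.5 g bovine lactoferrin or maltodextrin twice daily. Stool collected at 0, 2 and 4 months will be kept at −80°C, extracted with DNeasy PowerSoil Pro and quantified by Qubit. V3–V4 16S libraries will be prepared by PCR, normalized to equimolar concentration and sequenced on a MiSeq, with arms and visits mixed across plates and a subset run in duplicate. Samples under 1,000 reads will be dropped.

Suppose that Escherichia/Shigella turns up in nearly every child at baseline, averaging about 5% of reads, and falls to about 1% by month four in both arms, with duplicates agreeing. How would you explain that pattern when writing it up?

I would describe it as a decline in the relative abundance of Escherichia/Shigella over time, most likely reflecting normal maturation of the toddler gut, with no indication that lactoferrin caused it.

These facultative anaerobes are common early colonizers. During the second year, as the diet broadens and milk contributes less, obligate anaerobes such as Faecalibacterium and the Lachnospiraceae expand, and Escherichia usually loses ground. Near-universal carriage and a fall from about 5% to 1% fit that succession well. Because the maltodextrin arm shows the same fall, the supplement is not needed to explain it.

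Escherichia is also a familiar reagent contaminant, so it is natural to ask whether these reads came from the children. Stray DNA matters mainly when there is little real template, whereas stool supplies so much that reagent traces are very unlikely to reach several percent of reads. To create this trend, contamination would also have to affect baseline samples about five times as much as month-four samples. With visits mixed across plates and duplicates agreeing, there is no good reason to suspect that.

For the analysis, fit a mixed model to log-ratio-transformed abundance, with child as a random effect and terms for baseline age, visit, arm and the arm-by-visit interaction. The visit term describes the shared decline, and the interaction, with its confidence interval, tells you how large a lactoferrin effect remains compatible with the data. Keep the combined genus name, since V3–V4 cannot separate the two and carriage does not imply shigellosis.

The text could read: "Escherichia/Shigella was detected in nearly all children at baseline, and its mean relative abundance fell from approximately 5% to 1% over four months in both arms, consistent with age-related maturation of the gut microbiota."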